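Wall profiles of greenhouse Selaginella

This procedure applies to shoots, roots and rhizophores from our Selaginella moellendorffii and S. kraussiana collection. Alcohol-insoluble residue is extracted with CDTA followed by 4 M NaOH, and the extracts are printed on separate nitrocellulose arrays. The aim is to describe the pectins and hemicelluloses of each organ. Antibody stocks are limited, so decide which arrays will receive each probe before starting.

1. **Give the NaOH arrays first claim on every pectin antibody.** This means JIM5, LM19, LM5 and LM6. Spikemoss homogalacturonan, galactan and arabinan epitopes emerge mainly in alkali, for reasons still unknown. The CDTA-only probing familiar from flowering plants can miss most of the signal. Add CDTA arrays as stocks allow.

2. **Keep JIM5 on NaOH, paired with LM19.** JIM5 prefers partly methyl-esterified homogalacturonan and alkali removes esters, yet binding can persist after 4 M NaOH. Results differ between labs, and LM19 reveals unesterified homogalacturonan that JIM5 may miss.

3. **Economize on hemicellulose probes.** Spikemoss xylan, xyloglucan and mannan signals fall almost entirely in NaOH, so their CDTA arrays can be omitted. Verify this before extending it to other plants, since some fruits and leaves give substantial hemicellulose signal in CDTA.

4. **Pilot both extracts for any untested species or organ.** Include pectin and hemicellulose probes, because the evidence is semi-quantitative and strongest for a single spikemoss.

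5. **Calculate each antibody's alkali share.** Use NaOH signal / (CDTA signal + NaOH signal), taking unsaturated spots that represent equal starting wall mass. Drop an extract only when its contribution is consistently negligible. The share is not a mass fraction, and NaOH signals cannot show native esterification.

6. **Challenge surprising signals with an enzyme.** Pretreat arrays with increasing doses of an enzyme specific to the polymer, alongside buffer controls. Genuine binding should weaken or vanish as its target is digested.

7. **Account for unextracted material before reporting little pectin.** Measure sugars in the starting walls, both extracts and the final residue. Much can remain insoluble even after a day in each solvent, so longer extraction will not solve this. Immunolabel sections to look for pectin that extraction missed.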